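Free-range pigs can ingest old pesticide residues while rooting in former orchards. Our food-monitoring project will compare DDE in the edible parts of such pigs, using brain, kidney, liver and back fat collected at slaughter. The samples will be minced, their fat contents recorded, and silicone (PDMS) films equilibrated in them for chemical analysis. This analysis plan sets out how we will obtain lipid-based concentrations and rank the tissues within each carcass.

Each film will receive its own correction for absorbed fat, which adds DDE to the extract and can raise results by a quarter or so. Neither a single factor nor the recorded fat contents will serve. Uptake can vary at least twofold by organ, and brain may give half the gain of kidney despite being fattier. That expectation rests on sparse marine mammal evidence, so we will measure it afresh in pigs.

1. Record each solvent-cleaned, dry film's mass, m, on a microbalance.
2. Equilibrate at 4 °C with depletion below 5%. In lean mince, reposition films eight to ten times daily for seven to nine days.
3. Wipe, rinse with water, dry and reweigh before extracting. Calculate f as gain divided by m.
4. Calculate the lipid-based concentration as KA / [m(1 + Kf)], where A is blank-corrected DDE and K is its lipid/PDMS partition coefficient (about 23 if unavailable).
5. Verify that two film thicknesses agree after correction in every tissue, and assess weighing error with blanks and replicates.
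6. Rank tissues using both raw and corrected values, flagging any close rankings that change.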